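A routine PCR is meant to sort Listeria bacteria into serotypes, groups defined by their surface molecules. It reads marker genes instead of the surface itself. Some strains have gained or lost those genes and give the bands of serotype 1/2b without belonging to it, so that type is overcounted.

Immunologists meet similar trouble with macrophages, the immune system's scavengers. In inflamed mouse skin, cells that probably have a different origin display several macrophage markers and swell the tally. Both tests detect their targets faithfully, but the targets have more than one owner.

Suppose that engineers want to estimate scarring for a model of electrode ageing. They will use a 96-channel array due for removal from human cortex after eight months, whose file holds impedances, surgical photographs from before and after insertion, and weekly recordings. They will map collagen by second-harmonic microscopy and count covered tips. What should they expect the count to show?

Again, one signal is being asked to name a tissue, and anything else that gives it will join the total. Collagen is the marker, scar the intended owner, and the other owner is pia, the brain's normal surface membrane. Unlike a mistyped bacterium, pia can also mislead about location, by peeling away during removal and draping tips that had been in cortex. The count could therefore greatly overstate scarring, though nobody knows how often this happens.

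Before calling the covering scar, the engineers should image it uncleaned, trace its blood vessels from the tip side, and lay the mirrored tracing over the pre-insertion photograph. Matching paths indicate original pia. Large spikes from those electrodes, including in late sessions, support displacement at removal over failure to penetrate. Matched tissue should stay out of the model's scar estimate.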